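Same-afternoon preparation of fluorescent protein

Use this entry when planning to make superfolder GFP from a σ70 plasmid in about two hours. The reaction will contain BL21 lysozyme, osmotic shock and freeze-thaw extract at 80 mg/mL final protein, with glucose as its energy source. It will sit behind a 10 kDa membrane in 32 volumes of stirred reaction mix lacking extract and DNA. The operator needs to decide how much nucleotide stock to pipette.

1. Check the reaction format. Concentrated extract needs extra nucleoside triphosphates (NTPs) in closed batch reactions, where standard levels give poor yields. This reaction is continuously dialyzed, which lowers the requirement, so standard NTPs suit it at 80 mg/mL.
2. Put the usual 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP in both reaction and feed, since nucleotides cross the membrane.
3. Measure the product, because dialysis yields vary widely. Start any routine fine-tuning from this level, and go ahead with the standard mix.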